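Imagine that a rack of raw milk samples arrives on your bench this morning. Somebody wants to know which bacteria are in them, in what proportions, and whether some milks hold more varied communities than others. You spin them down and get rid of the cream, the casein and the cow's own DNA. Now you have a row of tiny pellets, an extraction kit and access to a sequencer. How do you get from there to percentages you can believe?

Those percentages come from a chain of events: cells break, their DNA is captured, and their 16S genes are copied and counted. A cell that stays shut never gets counted.

You might think three fierce minutes with beads would settle that. You will certainly get a handsome band. But you will tend to see less Staphylococcus, less Streptococcus and lower Shannon diversity than if you had used enzymes first, probably because enzymes loosen walls that withstand the beads.

So take your PowerFood kit and put the pellet in 450 microlitres of MBL, with 100 units of mutanolysin plus lysozyme. The published lysozyme dose can be read two ways, so settle on a final 25 micrograms per millilitre and write that down. Give it half an hour at 37 degrees. Next come 10 microlitres of proteinase K, at 12.5 milligrams per millilitre, and half an hour at 55. Shake both at 350 rpm. Then heat for ten minutes at 70.

Now beat it and run the column, since you need both for yield. Let 35 microlitres of PCR-grade water sit on the membrane for a minute, and spin for another at 13,000 g. Use only as many PCR cycles as your weakest samples need, because overcycling costs diversity too.

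How hard do you beat? Let a known answer decide, since harsher can be less accurate. Take a defined mix of whole cells, with staph, strep, Gram-negatives and Corynebacterium. After digestion, give some tubes ten seconds at 4 metres per second, and others six 30-second bursts at 6.5, with a minute on ice halfway. Whichever comes closer to the truth wins.

Not every lab sees the same enzyme effect, so test your own milk with and without, in replicate. Look at genus shares, generalized UniFrac and the exponential of the Shannon index. You may skip a step only if its absence moves those no more than replication does.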